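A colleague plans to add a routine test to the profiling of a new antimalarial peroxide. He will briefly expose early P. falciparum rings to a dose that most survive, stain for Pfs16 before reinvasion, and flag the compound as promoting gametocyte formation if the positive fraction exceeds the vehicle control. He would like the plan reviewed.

The flag needs firmer support. With dihydroartemisinin in early NF54-10.3-Tom rings, same-cycle Pfs16 positivity rises without a matching change in reporter or Giemsa counts, so check whether this compound behaves similarly.

Carry washed treated and vehicle cultures forward, using 50 mM N-acetylglucosamine from day 1 to halt multiplication. Read total parasitaemia that day, before schizonts burst, and Giemsa gametocytaemia on day 4. Report both, plus percentage conversion as 100 × gametocytaemia / parasitaemia. Let those counts decide the flag, and log a staining increase alone as unconfirmed conversion.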